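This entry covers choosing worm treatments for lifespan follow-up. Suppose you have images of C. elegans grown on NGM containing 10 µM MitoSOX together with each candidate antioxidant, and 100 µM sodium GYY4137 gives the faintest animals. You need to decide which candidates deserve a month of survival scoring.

Hold the shortlist until each candidate passes a worm-free dye test.

1. Incubate seeded plates with candidate or vehicle, with and without dye, as in the screen. GYY4137 can quench MitoSOX on plates, mimicking a hit.
2. Subtract the matching dye-free backgrounds to isolate dye fluorescence.
3. Set aside scores for candidates that lower it, because their faint worms prove nothing about superoxide.
4. Try staining after treatment for those candidates, or else an independent sensor. Validate either, since neither is assured.
5. Rank only compatible or validated readings, confirming near-background ones another way.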